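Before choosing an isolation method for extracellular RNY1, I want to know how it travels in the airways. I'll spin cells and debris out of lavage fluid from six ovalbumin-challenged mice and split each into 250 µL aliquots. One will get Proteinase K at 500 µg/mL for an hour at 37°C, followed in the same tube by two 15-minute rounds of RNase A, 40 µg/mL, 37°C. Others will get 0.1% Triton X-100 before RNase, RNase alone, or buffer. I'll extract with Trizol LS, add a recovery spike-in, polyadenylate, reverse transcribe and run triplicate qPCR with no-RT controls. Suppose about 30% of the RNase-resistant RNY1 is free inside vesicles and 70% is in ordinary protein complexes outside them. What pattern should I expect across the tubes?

The comparison that matters is each treatment against RNase alone, so consider what else differs between those tubes. One difference is that active Proteinase K remains when the RNase goes in. If it destroyed the RNase first, released RNY1 would survive and look vesicular. Proteinase K can degrade RNase A, but this compact, disulfide-bonded enzyme is not destroyed instantly without denaturant, and 40 µg/mL is a large excess that cuts exposed RNA within seconds to minutes. You would need to lose nearly all activity almost immediately, in both rounds. That is unlikely, particularly with fresh enzyme added for the second.

The protease tube also gets an extra hour at 37°C, when lavage nucleases can work. Your spike-in corrects extraction and downstream losses, so it will not cancel this. However, those nucleases should mainly remove RNA that RNase A would remove anyway. Giving every tube the same warm incubation keeps the buffer comparison fair too.

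Finally, RNase A leaves 3′ phosphates that poly(A) polymerase cannot extend, so a clipped but otherwise protected RNY1 can disappear from your assay. That may exaggerate the drop from buffer to RNase alone, but it applies to all three digested tubes. Your proportions therefore describe the resistant RNY1 that remains detectable.

Expect buffer to be highest, with RNase alone lower by however much RNY1 is exposed, which your assumptions do not specify. Taking RNase alone as 100%, Proteinase K followed by RNase should leave about 30%, roughly 1.7 cycles later, because intact vesicles exclude both enzymes. Triton followed by RNase should leave about 70%, roughly half a cycle later, because it opens vesicles while sparing ordinary protein complexes. That smaller shift will be clearest in within-mouse comparisons. A tube with Triton, protease and RNase should approach background and would confirm complete digestion. With this pattern, isolating only vesicles would discard most of the protected RNY1.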